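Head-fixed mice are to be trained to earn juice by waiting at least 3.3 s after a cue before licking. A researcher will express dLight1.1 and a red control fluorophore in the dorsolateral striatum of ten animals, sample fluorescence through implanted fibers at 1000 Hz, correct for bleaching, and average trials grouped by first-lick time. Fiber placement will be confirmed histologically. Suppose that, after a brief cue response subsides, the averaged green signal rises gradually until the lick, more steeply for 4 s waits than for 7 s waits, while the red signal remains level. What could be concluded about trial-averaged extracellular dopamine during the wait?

Consider what a dLight1.1 molecule experiences during the wait. It binds dopamine within tens of milliseconds and releases it within roughly a few hundred, while striatal transporters rapidly clear the surrounding space. To build a ramp from brief bursts, it would need to retain them for seconds. It resets many times during a 4 to 7 s wait, as the subsiding cue response supports. If bursts grow more frequent and lift the signal, average dopamine really is rising.

The mouse may also tense or shift as it prepares to lick, moving tissue or changing blood flow. The level red signal argues against a substantial motion artefact. Blood absorbs the two colours differently, but increased blood volume would usually dim green fluorescence, making it an unlikely source of this rise.

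Finally, each trial could contain an abrupt step at a variable time, which would average into a ramp. That limits claims about single trials but leaves the average intact.

You could conclude that trial-averaged extracellular dopamine at these dorsolateral striatal sites rises during the wait, more steeply before earlier licks. This would not establish that individual trials ramp smoothly or that dopamine determines when the mouse licks.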